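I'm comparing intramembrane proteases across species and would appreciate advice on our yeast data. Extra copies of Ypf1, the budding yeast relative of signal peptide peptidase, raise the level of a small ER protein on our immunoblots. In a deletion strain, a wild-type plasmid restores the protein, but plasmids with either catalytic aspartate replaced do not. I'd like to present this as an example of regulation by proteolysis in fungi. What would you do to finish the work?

I would add one kind of rescue plasmid and a binding assay. Your failed rescues have two explanations: Ypf1 must cut something, or it needs those same aspartates to hold your protein and keep it from being degraded.

Start by building a few PAL-motif variants, all with the catalytic pair untouched. Pick one that is made and localized normally but cannot process a known substrate. Put it into the deletion strain alongside your existing plasmids and empty vector. For independent transformants, calculate fractional rescue from normalized bands as (variant − vector)/(wild type − vector), and report the uncertainty. Then immunoprecipitate your protein and measure associated Ypf1, adjusting for how much target each strain yields.

Nearly complete rescue by the inactive variant would overturn the proteolysis claim, and poor binding by the aspartate mutants would suggest a protective interaction. If all the inactive forms associate but none rescues, your claim is supported. If none associates or rescues, you cannot choose yet. The evidence for such protection comes from one mammalian pair, so let these tests decide for yeast.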